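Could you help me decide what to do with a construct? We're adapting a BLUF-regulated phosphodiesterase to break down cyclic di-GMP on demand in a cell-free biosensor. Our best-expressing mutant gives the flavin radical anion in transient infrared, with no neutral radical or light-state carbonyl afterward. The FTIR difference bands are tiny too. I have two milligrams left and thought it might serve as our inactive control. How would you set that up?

Measure its turnover under steady blue light before calling it a control, because it could be nearly as efficient as wild type. Transient infrared can miss a rare switching event whose product builds up during long exposures. Difference FTIR can miss protein that was on before the lamp was. Their agreement leaves both possibilities open.

1. Take visible spectra before and during sustained illumination. Even a slight flavin red shift hints at function, but continue either way.
2. Run mutant and wild type under the biosensor's lamp, quench timed aliquots, and quantify product by HPLC. This also avoids illuminating any coupling reagents.
3. Repeat in darkness and compare absolute rates. High dark activity would suggest a lit-like population and disqualify your control.
4. Vary cyclic di-GMP and fit v = kcat[E][S]/(KM + [S]). Keep both constants alongside their ratio, since they can fall together.

This caution rests on slim evidence from a different BLUF enzyme, so yours may well be dead. Use it if product stays at the no-enzyme background in both light and darkness.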